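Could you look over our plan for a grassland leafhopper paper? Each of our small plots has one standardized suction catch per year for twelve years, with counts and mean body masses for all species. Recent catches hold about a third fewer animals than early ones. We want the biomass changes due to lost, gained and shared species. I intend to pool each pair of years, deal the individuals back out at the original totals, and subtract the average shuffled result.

Your shuffle preserves the smaller recent totals, so if all species thinned equally, subtracting it would erase the entire decline. Measure noise inside single catches instead. Deal each catch's leafhoppers at random into two halves and partition each against the other, calling that lag zero. Reuse those halves for the comparisons across years, since whole catches miss fewer species and would not match the baseline. Then see how each component moves away from lag zero as the gap lengthens. Clumping can make halves understate noise, which duplicate field catches would reveal.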